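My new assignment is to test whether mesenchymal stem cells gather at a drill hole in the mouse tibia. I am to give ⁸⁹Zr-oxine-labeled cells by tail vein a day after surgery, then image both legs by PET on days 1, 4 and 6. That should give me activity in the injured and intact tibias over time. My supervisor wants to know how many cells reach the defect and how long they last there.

Both legs will collect ⁸⁹Zr that has slipped out of the cells, so scans alone would tell me that more cells arrive, and stay longer, than really do. I need deferoxamine, which gets rid of almost all that false bone uptake in about three days. I'll inject 50 mg/kg intramuscularly half an hour before the cells, then dose three times a day through day 6. A second set of operated mice will go unchelated for comparison. I'll answer the question from the chelated day 4 and day 6 scans, backed by donor-specific qPCR on the tibias.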